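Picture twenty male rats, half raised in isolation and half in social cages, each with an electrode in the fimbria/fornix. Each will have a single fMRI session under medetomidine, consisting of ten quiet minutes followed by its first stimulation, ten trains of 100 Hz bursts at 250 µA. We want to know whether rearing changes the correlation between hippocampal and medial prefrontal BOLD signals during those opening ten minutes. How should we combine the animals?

Pool them within each rearing group and make the ordinary two-group comparison.

Some of you will hesitate, because you remember something about this preparation. In medetomidine-sedated male rats, high-frequency fimbria/fornix stimulation gives a first hippocampal response that either fades quickly or stays up long after the train. Sessions with the lingering response also give larger hippocampal responses to late trains. If one group happens to contain more of them, its average rises, and you can mistake that for an effect of treatment. When those evoked responses are the outcome, we classify every session blind before averaging.

But look at the clock. Our correlation comes from the opening ten minutes, and the first pulse arrives after that window has closed. Whatever makes a response linger, it cannot reach back into images we have already collected. Sorting these rats by what happens later would only shrink our groups.

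So the work goes as it would for any resting scan. First, cut each series at the onset of stimulation. Do this before temporal filtering, so that the filter sees only the period you mean to study. Second, apply your standard motion correction, registration, nuisance regression and filtering, identically for all animals. Third, extract the mean time course from the hippocampus and from the medial prefrontal cortex, and compute their Pearson correlation, r, for each rat. Fourth, convert it to Fisher's z, which is one half of the natural logarithm of (1 + r) / (1 − r). That makes the values better suited to averaging and testing.

You now have one number per rat. Compare the ten isolated animals with the ten socially housed ones using Welch's t test, and report the difference with its confidence interval.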